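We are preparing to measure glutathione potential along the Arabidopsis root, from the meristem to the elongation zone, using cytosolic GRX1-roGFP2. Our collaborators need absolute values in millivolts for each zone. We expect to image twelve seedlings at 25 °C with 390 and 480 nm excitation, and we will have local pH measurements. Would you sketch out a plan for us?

Start at the bench by finding your construct's midpoint. In DTT buffer, purified GRX1-roGFP2 comes out about 10 mV more negative than free roGFP2. Should that apply in roots, which remains uncertain, the standard −280 mV would make every zone about 10 mV too oxidizing.

1. Titrate both proteins in parallel in degassed DTT redox buffers (standard potential −323 mV) at pH 7.0 for 2–3 hours.

2. Turn each ratio R into OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with protein-specific endpoints and k as oxidized over reduced 480 nm intensity. Fit the midpoint in E = midpoint + 12.85 ln[OxD/(1 − OxD)].

3. Exclude oxygen and confirm that starting state, longer incubation and fourfold stronger buffer leave the fit unchanged. Otherwise, correct the assay first.

4. Measure root endpoints with 10 mM DTT and 25 mM H₂O₂. Calculate E with your fusion's midpoint and subtract 59.16(pH − 7) mV.

Send your collaborators the midpoint and pH with the potentials. If purification isn't feasible, use −290 mV and allow about 10 mV more uncertainty.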